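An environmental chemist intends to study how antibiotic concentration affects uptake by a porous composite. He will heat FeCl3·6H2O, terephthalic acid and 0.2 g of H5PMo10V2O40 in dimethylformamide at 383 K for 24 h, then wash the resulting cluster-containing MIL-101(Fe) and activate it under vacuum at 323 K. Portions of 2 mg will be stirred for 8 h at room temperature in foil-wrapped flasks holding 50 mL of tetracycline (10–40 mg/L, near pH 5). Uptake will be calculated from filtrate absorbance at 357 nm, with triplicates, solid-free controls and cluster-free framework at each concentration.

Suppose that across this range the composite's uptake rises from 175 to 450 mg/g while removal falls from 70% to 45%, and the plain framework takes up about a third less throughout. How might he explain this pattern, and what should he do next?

Measuring uptake by disappearance works best for solids like activated carbon, which release nothing coloured and mostly leave the solute intact. His composite contains a soluble, coloured oxidant, so both assumptions deserve a look.

Escaped clusters would absorb at 357 nm, and neither control would reveal them. However, he has only 40 mg/L of solid. If roughly a quarter is cluster, complete release would give about 6 µM, mimicking perhaps 1–2 mg/L of tetracycline against residuals of 3 and 22 mg/L. Actual release should be a small fraction of that, because these clusters fit tightly behind the cage windows, are attracted to the framework and have survived washing. Their absorbance would also understate uptake, so it could not create the composite's advantage.

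Vanadium(V) or iron(III) could also oxidise some tetracycline, which would count as uptake. The foil excludes photocatalysis, and both solids contain iron. Explaining the extra 150 mg/g at the top concentration would take roughly all the vanadium reacting, or sustained turnover in the dark at room temperature. Some contribution is possible, but binding is the likelier main cause.

He can therefore read the pattern as progressive filling of a limited number of sites. Higher concentration drives more tetracycline onto each gram, but the supply rises from 0.5 to 2 mg while the amount captured rises only from 0.35 to 0.9 mg, so percentage removal falls. The clusters plausibly add hydrogen-bonding and polar sites for the largely zwitterionic drug, alongside the framework's iron coordination and aromatic stacking.

Next he should confirm that 8 h reaches equilibrium, extend the concentration range, and compare Langmuir and Freundlich fits against residual concentration. The two endpoints suggest a Langmuir capacity of very roughly 600 mg/g. A pH series, desorption with HPLC, filtrate molybdenum and diffraction after reuse would then establish the mechanism and durability.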